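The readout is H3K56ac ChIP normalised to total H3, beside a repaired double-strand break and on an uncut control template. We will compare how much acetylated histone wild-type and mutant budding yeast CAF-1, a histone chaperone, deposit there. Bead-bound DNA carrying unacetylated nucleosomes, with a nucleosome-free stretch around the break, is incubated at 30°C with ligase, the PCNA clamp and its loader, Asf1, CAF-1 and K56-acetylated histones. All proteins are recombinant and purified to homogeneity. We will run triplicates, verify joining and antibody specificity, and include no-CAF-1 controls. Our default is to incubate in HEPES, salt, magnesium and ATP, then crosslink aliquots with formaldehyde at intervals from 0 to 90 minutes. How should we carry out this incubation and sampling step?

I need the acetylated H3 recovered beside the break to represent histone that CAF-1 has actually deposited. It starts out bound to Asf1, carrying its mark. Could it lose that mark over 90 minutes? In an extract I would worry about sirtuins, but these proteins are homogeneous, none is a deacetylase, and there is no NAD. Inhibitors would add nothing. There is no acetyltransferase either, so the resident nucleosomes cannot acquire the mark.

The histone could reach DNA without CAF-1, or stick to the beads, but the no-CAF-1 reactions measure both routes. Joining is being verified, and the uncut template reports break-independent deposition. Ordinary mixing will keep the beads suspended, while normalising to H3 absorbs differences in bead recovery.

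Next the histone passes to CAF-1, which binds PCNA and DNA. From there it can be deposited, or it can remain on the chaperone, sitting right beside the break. What matters is which of those states builds up over the times I am sampling. CAF-1 is a carrier, and its contacts with the clamp and the DNA are reversible. Histone wrapped in DNA is far more stable, and this mixture has no remodeller or polymerase to displace it. Ligation, which I am verifying, also removes the sites where fresh PCNA can load. I therefore expect the carried histone to be a passing intermediate, while the deposited histone accumulates and stays. Nothing I know about this mutant suggests that it sits on DNA holding its cargo, and a series from 0 to 90 minutes lets me compare both the rise and the lasting level without leaning on one early sample.

That leaves fixation itself. HEPES has no primary amine to consume formaldehyde, so I can fix aliquots straight from the reaction, which keeps the timing sharp and the handling identical for both proteins. With nothing present to add or remove the acetyl group, the mark remains a faithful label for incoming histone.

I will use the default, incubating at 30°C in HEPES, salt, magnesium and ATP, and crosslinking wild-type, mutant and no-CAF-1 aliquots at matched intervals from 0 to 90 minutes.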